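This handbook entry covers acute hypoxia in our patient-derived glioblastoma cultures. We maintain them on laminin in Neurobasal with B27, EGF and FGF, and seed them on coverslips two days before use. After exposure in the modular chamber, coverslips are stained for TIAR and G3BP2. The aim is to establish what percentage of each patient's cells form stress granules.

Gassing cells in their growth medium is customary, but Neurobasal's roughly 0.23 mM pyruvate can prevent hypoxic granules.

1. An hour beforehand, rinse all cultures, including normoxic controls, into serum-free, pyruvate-free, high-glucose DMEM with glutamine to avoid this suppression.
2. Restore 1 mM pyruvate in parallel wells, because the effect has limited evidence and needs checking in each line.
3. Halve the volume just before gassing to reduce dissolved oxygen, then give one hour of hypoxia below 1% oxygen.
4. Fix immediately, because reoxygenation dissolves granules within 15–30 minutes.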